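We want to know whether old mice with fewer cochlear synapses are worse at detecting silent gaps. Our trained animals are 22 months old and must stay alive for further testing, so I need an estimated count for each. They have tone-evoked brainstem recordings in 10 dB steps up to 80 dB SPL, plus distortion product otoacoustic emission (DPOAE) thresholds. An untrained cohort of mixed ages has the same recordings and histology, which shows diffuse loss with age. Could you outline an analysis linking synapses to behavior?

Your behavioral result depends on the quality of the estimated counts, so build them from wave 1 amplitude at 60 dB SPL. The 80 dB response looks safer in old ears with weakened outer hair cells, but it tends to predict diffuse loss less accurately, and the extra error can blur a real relationship with gap detection. An amplitude growth slope offers no improvement either.

First, make sure the least sensitive animals have a readable peak at 60. If you need to record again, average more sweeps before turning up the sound.

Next, regress counts on frequency-matched amplitude in the histology cohort: synapses = b0 + b1 × amplitude. Because the evidence for this level is narrow, compare it with 70 and 80 using repeated ten-fold cross-validation split by mouse, selecting levels inside the training folds. The model should beat both the mean count and DPOAEs alone.

Finally, apply the equation to your trained mice, allowing for errors of about two synapses per hair cell. Relate the estimates to behavior with DPOAE threshold as a covariate. Interpret cautiously, since hair cells and synapses deteriorate together.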